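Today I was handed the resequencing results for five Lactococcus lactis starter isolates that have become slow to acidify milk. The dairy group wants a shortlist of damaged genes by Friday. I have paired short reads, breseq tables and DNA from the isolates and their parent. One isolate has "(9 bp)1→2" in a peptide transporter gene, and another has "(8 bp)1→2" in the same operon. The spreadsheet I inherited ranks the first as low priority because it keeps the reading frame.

A rushed shortlist would dismiss a probable knockout as three extra amino acids. Lactococci carry active insertion sequences, and breseq can show only the target bases an element duplicated, omitting the element between them. I'll treat both calls as probable kilobase insertions if their lengths fit this strain's elements. Length isn't proof, so I'll check whether reads from each flank enter opposite element ends or cross two adjacent copies into unique sequence. Then I'll run flanking PCR beside the parent, allowing several kilobases of extension. An element should add roughly 0.5–2 kb.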